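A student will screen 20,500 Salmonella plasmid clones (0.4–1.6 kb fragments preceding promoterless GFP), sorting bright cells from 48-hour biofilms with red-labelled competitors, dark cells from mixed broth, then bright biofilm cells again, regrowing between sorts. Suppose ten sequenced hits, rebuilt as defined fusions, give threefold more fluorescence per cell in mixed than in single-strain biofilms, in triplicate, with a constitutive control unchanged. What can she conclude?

Repeated biofilm growth and regrowth could enrich clones that survive well, whatever their expression. That would affect which candidates emerge, but the conclusion rests on rebuilt fusions, each compared with itself in two conditions. A survival advantage raises cell numbers and would not by itself triple fluorescence per cell. Rebuilding also removes host mutations acquired during sorting.

Mixed and single-strain biofilms may also differ in oxygen available for GFP maturation, dilution by growth, plasmid copy number or spillover from red cells. These do not automatically cancel, but a general effect large enough to give a threefold rise should also shift a comparable constitutive reporter, which was unchanged. Ordinary gating excludes red competitors and mixed aggregates, making spillover an unlikely explanation.

She can conclude that these ten fragments contain promoters whose reporter output rises about threefold in biofilms containing the competitors, relative to Salmonella alone, under the tested conditions. The response could be to the competitors themselves or to the environment they create. The result does not show that the associated genes aid survival, or that the screen found every responsive promoter. Native transcript measurements would confirm induction on the chromosome, and deletion mutants would test function.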